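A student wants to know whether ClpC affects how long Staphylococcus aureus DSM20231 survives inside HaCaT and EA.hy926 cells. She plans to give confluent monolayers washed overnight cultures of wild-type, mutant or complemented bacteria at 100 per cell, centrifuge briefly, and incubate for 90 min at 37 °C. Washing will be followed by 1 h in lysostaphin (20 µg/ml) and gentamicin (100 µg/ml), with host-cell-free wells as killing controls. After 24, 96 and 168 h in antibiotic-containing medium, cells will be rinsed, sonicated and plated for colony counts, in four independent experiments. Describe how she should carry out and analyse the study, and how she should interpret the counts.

She should run the protection assay as planned and compare how quickly viable counts fall for each strain. ClpC is implicated if the mutant's rate of decline differs from the wild type's and complementation restores it.

She should plate each inoculum to confirm the dose, infect replicate wells with all three strains in parallel, and check that the cell-free controls yield no colonies. Rinsing must be thorough so that released bacteria do not meet residual lysostaphin. She should sonicate under conditions that spare bacteria, plate serial dilutions, and incubate for at least 48 hours to include small colonies. Checking the monolayers at each harvest will show whether cell loss contributes to falling counts.

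Unequal uptake could make one strain's counts higher throughout. However, that shifts the height of a log-scale curve, whereas survival determines its slope, so her three time points can separate the two from 24 hours onwards. An extra harvest immediately after the one-hour kill would also cover the first day.

For each cell line, she should average replicate wells and analyse log counts with strain, time and their interaction, treating the four experiments as blocks. The interaction tests the survival difference. She should report confidence intervals and the detection limit.

A shallower mutant decline means that losing ClpC favours persistence, while a steeper one means that ClpC supports it. The counts measure net culturable survival, the balance of growth and loss, under these culture conditions.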